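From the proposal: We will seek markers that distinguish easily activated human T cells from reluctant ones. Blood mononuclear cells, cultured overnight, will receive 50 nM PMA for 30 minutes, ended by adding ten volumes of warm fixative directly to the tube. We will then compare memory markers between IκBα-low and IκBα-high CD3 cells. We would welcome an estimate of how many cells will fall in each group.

Review: Many readers will worry about signaling drifting during harvest, but fixing directly in the tube takes care of that. My concern is that the aim relies on a stimulus being marginal, when its reputation for being marginal comes from a much later readout. A treatment can be inadequate for a whole cellular program and still be ample for one of the pathways within it.

PMA without ionomycin is a poor stimulus for many T cell cytokines. IκBα degradation comes far earlier, and protein kinase C can probably bring it about through IκB kinase with no added calcium signal. The proposal therefore overestimates the reluctant group. A gate would still collect some IκBα-high events, but these would largely be the upper tail of a responding population, and any marker differences would be wrongly described as features of nonresponders.

My estimate is that essentially all T cells will respond to PMA alone at this dose and time, leaving no substantial second group. B cells will also shift as a whole, while monocytes will not shift robustly.

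I recommend keeping 50 nM as the positive control and piloting lower doses, with matched vehicle and a phospho-p65 stain to corroborate IκBα loss. Whether any dose yields two separable groups is unknown, so make the marker comparison conditional on that pilot. Should a large unshifted T cell subset appear at 50 nM, check the PMA stock, the 37°C incubation and the fixation before treating it as biology.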